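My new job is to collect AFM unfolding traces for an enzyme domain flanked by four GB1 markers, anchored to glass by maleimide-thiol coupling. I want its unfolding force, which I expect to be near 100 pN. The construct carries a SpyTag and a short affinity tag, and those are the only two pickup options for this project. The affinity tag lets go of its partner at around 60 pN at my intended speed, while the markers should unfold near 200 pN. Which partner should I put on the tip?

I need traces that I can recognize as one copy of my construct, so the pickup has to hold until all four markers have opened.

I do remember a reason to hesitate over covalent pickup. On maleimide-thiol anchors, people find at the bench that SpyTag/SpyCatcher detaches at a lower maximum force than Fgβ/SdrG, a reversible handle that goes beyond 2 nN. The proteins in those setups differ as well, so it is no general rule that reversible handles win. It matters when a strong handle is available and the experiment needs the highest forces.

My only reversible option releases at around 60 pN. It would usually let go before the enzyme domain or the markers unfolded, and well before the anchors failed. I would be left with traces I could not identify. Covalent pickup will hold through the marker unfoldings and give me complete fingerprints.

The work then runs in this order.

1. I will attach SpyCatcher to the tip through maleimide-PEG and couple the construct sparsely to the glass, to favor single tethers.
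2. I will calibrate the cantilever and do a short pilot to set the contact time and force range.
3. I will pull at one fixed speed, moving to fresh spots and replacing the tip when pickups dwindle, since each covalent capture uses up a SpyCatcher.
4. I will accept only single tethers with four steps of about 18 nm, and identify the enzyme's step by its expected length.
5. For each enzyme unfolding, I will record the force and calculate the loading rate as retraction speed times the slope of force against piezo displacement just before the peak.
6. I will report the median force and its spread, together with the loading rate and the number of accepted traces.

SpyCatcher goes on the tip.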